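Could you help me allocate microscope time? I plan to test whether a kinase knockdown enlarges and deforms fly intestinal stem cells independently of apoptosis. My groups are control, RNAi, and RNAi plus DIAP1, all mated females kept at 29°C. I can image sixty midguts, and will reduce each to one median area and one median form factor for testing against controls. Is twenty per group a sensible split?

Many reviewers would ask about treating cells as independent replicates, but your gut medians already avoid that. I would ask instead whether your groups differ in something that influences the score besides the defect you mean to measure. Such a difference shifts the ranking however many replicates you collect. Bacterial surfactant halos are an example: a weaker producer can make the wider halo, probably because its molecules travel farther through the plate.

Your extra influence is size. DIAP1 can enlarge these stem cells without any knockdown, for reasons not yet established, and bigger cells have more convoluted outlines in all genotypes. Your third group could differ from controls on both measures even if the knockdown's effects were wholly due to apoptosis.

Start with four groups of fifteen, the fourth expressing only DIAP1. Enlargement counts as independent of apoptosis only if it goes beyond that group's. Keep the individual cell measurements, and calculate your shape medians within an area range common to the genotypes. Cells above 50 µm² are one possibility, but expect only a few percent of control cells to qualify, and check that sizes within the range really are similar. Pilot a few guts per genotype, then book enough fields per gut to supply those size-matched cells.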